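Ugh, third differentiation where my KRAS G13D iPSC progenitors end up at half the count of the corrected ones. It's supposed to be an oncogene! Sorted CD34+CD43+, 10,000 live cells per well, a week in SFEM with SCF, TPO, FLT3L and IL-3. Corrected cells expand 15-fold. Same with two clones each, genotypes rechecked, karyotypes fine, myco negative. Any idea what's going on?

My best bet is your cytokine mix, particularly the IL-3. KRAS-mutant iPSC progenitors can survive and cycle better than wild type in SCF plus FLT3L, yet yield fewer cells when IL-3 is present. Oncogenic RAS mostly helps when cytokines are scarce, and IL-3 on top may cause enough signalling stress for arrest or death. This doesn't hold everywhere and may differ between alleles, so check it in your G13D lines.

Next likeliest is that KRAS pushes the cells to mature early. The mutants still expand about sevenfold, so they're only one doubling behind. If they're becoming monocytes and macrophages, some may also be stuck to the plastic and missing from your count, so look at the wells after harvesting. The third possibility is that the sort captures different populations. If the mutants develop earlier, the same CD34+CD43+ gate may hold more committed cells with fewer divisions left.

One experiment should separate these. Plate both genotypes in your full mix and in SCF plus FLT3L, each with and without IL-3. If cells allow, include one-tenth strength, no cytokines, and GM-CSF alone at 0.1 ng/mL. Add a full-cytokine arm with low-dose trametinib, around 1 to 3 nM. Count live cells with beads on days 3 and 7, detaching any adherent cells. Stain for CD34, CD45, CD14 and CD11b at sorting and at each count, adding CD41 and CD235a at the sort, and run EdU and annexin V on day 3. Keep dying cells in the annexin analysis, since survivors alone can mislead.

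If the mutants win without IL-3 and lose with it, drop it for growth comparisons, watching viability in the leaner medium. Less EdU or more annexin without extra maturation suggests signalling stress, especially if trametinib raises the absolute mutant count. If they win in low cytokines and lose CD34 faster in full medium, use the leaner condition and a shorter assay. If the populations already differ at sorting, harvest a couple of days earlier or sort a matched CD34+CD45+CD14-negative fraction.

If they lag everywhere, try methylcellulose colonies with a GM-CSF titration including zero, and check phospho-ERK after a few hours of starvation to confirm the pathway is active. With two clones and three differentiations agreeing, slower expansion may well be a real phenotype, and cytokine independence would be the better readout.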